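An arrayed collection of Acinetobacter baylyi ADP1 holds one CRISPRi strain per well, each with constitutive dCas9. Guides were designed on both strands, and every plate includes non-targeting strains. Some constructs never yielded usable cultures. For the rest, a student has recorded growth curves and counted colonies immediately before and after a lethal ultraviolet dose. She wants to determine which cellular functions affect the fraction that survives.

Suppose a guide removes a fraction r of a gene's expression, and growth suffers once r exceeds that gene's spare capacity. Coding-strand guides have large r, whereas template-strand guides have small r.

For most genes, small r fits within the spare capacity, so template-strand guides look inert. Ribosomal genes have almost none to spare. Large r prevents a culture from establishing, which is the arrayed equivalent of dropout, while small r gives a viable strain with reduced translation. Analyzing only strong guides therefore omits these genes, and using template-strand strains as controls contaminates the reference.

It follows that the strands need separate scores. For each well, calculate S = log2(colonies after/colonies before), correcting for dilution. Use coding-strand strains where at least two grew. For essential genes without them, use template-strand strains, labeled as partial knockdowns. Calculate Z = (gene mean S − non-targeting mean)/non-targeting standard deviation, and plot template-strand results by function.

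Reduced translation predicts higher S across ribosomal genes, alongside modestly slower growth. A flat score remains inconclusive. Direct support comes only from antibiotics in another species, so check ultraviolet protection with titrated, inducible knockdowns.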